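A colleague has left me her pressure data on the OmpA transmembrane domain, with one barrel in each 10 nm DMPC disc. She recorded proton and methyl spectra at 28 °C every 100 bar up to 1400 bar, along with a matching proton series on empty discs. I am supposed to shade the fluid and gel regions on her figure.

Which sample should set the boundary? The empty discs are tempting, and I'd expect their midpoint near 60 bar/°C × (28 − 25) °C, or 180 bar. But her barrel has only about four rings of lipid around it, so there is hardly any undisturbed bilayer. One small protein can add 600–650 bar, much as if DMPC melted 10 °C lower. That puts my estimate near 800 bar. Borrowing the control's boundary could mislabel everything from 200 to 700 bar.

That offset may not carry over to this protein, so I'll plot acyl-chain intensity for both series and draw the boundary at the loaded sample's sigmoidal inflection. A featureless decline won't be enough. I'll also request a slightly warmer run, which should raise the inflection pressure, and one with a low-melting unsaturated lipid, which should remove it.

The caption will say that the outer lipids gel while those beside the barrel probably remain fluid-like. I need "probably" because the two disordered inner rings come from simulations, and her spectra cannot separate them.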